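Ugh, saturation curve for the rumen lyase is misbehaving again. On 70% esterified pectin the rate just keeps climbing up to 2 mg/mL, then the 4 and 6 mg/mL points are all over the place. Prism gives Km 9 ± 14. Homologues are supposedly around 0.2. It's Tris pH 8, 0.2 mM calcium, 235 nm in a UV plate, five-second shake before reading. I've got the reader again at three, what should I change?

Run polygalacturonate alongside the pectin, cap the pectin at about 3 mg/mL, and mix much more thoroughly. Your Km only says that the curve hasn't levelled off. If this is a pectate lyase, 70% esterified pectin offers few cleavable stretches, which can raise the apparent Km tenfold or more, often with much less change in Vmax. Check whether that 0.2 was measured on polygalacturonate.

The scatter is most likely poor mixing of viscous pectin, followed by high background absorbance. For three o'clock:

1. Read substrate alone at 2, 4 and 6 mg/mL, or check your last run's raw starting values. Above about 1.5 to 2 at 235 nm you have little headroom, so reduce the well volume or drop those points.
2. Spin the fully dissolved stock to clear it and check its pH in buffer, since pectin can pull weak Tris down. Add it to pH 8 buffer shortly before use, because it slowly de-esterifies and cleaves there.
3. Set up eight twofold dilutions in triplicate, from 2 mg/mL for polygalacturonate and 3 mg/mL for pectin, with a no-enzyme blank at each concentration. If you have no polygalacturonate, use your least esterified pectin.
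4. Reverse pipette the substrate, add enzyme, and mix about ten times with a multichannel, avoiding bubbles. Shake for 20 to 30 seconds and fit the early linear stretch. Jagged or lagging traces point to mixing or bubbles.
5. Add extra wells at 0.5 and 2 mg/mL pectin with 0.5 and 1 mM calcium. Pectin binds calcium, so 0.2 mM may become limiting as substrate rises. If rates jump, repeat the curve at the best level that causes no haze or gelling.

If polygalacturonate saturates and pectin keeps climbing, you have a real substrate difference. Report the low-concentration slope as apparent Vmax/Km and state that saturation wasn't reached. Compare the two substrates by Vmax/Km too, since with different Km values their rate ratio depends on the concentration you pick. If neither saturates, check that halving the enzyme halves the rate before trusting either curve.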